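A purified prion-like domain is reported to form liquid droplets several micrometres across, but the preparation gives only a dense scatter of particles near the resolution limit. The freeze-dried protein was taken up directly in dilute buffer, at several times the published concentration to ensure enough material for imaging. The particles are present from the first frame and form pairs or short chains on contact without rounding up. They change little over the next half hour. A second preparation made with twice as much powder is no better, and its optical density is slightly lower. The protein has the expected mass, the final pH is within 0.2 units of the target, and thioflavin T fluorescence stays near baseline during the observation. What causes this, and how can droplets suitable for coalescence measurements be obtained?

Most likely there is too much protein. Sticky domains dissolved at high concentration can stall as tiny droplets that stick without fusing, and fusion may occur only in a narrow, lower range. Optical density depends on particle size, number and settling, so a lower reading need not mean you are near the threshold.

First dilute aliquots two-, four- and eightfold with the same buffer and watch for several minutes. Droplets may grow, and the sample may even turn cloudier. Larger, fusing droplets would support this diagnosis, whereas low thioflavin T alone cannot exclude gels or amorphous aggregates. Then prepare fresh samples at 0.25, 0.5, 1 and 2 times the published concentration, matching its pH and salt. Compare at equal ages, choosing by droplet size and the fraction of contacts that merge rather than turbidity.

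If chains persist, suspect incomplete dissolution, and spin the original preparation and assay the pellet. Dissolve the powder in 6 M guanidine hydrochloride, spin hard and measure the supernatant concentration. Exchange it into a buffer that keeps it soluble, ideally by size exclusion. This also removes residual TFA or salt, both of which rise with the amount of powder. Repeat the series. Droplets at every concentration above threshold implicate dissolution or carryover, whereas chains only at the top implicate concentration too. If arrest persists, approach the phase boundary slowly, usually by cooling a warm, clear sample.

For coalescence measurements, work modestly above the threshold in a sealed, passivated chamber, filming from the start and allowing 10 to 20 minutes for growth. A deeper chamber supplies more settling droplets without raising the concentration.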